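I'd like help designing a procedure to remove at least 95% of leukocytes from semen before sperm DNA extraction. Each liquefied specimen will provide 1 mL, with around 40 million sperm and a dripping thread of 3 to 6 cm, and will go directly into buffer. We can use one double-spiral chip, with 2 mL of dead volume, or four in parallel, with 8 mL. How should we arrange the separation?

Pumping might raise fears for motility, but sperm destined for DNA extraction needn't swim.

The more important point is that a position-based sorter will be receiving a ropy fluid that has only been thinned. Fragments of such a fluid may persist, gather in one part of the channel and crowd particles out of it, however watery the mixture looks.

Your threads indicate intermediate to high viscosity, and both grades interfere. The leukocyte-sized stream moves outward, probably because gel occupies the inner wall, while sperm focus normally. In the thickest specimens, expect most large particles to reach the sperm outlet at first, even after 50-fold dilution. A quick run judged by sperm yield would therefore leave leukocyte DNA in your extract.

Design around the fact that the first pass or two mostly prepare the fluid, apparently by breaking up or discarding that material, and purification comes afterwards. Dilute to 50 mL, use the flow rate optimised with washed cells, and plan four passes, returning the outer output and discarding the inner each time. The volume will fall to about 25, 12, 6 and 3 mL. Choose the single chip, because the parallel rig would reach its dead volume during the third pass, just as removal becomes effective.

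Rehearse with fluorescent 10-µm beads, counting beads and sperm after each pass and checking by imaging that the beads regain the inner wall. Four passes can bring carryover down to a few percent or less while keeping over four-fifths of the sperm, but confirm your 95% target with real leukocytes. If the beads never move back, increase the dilution or wash first.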